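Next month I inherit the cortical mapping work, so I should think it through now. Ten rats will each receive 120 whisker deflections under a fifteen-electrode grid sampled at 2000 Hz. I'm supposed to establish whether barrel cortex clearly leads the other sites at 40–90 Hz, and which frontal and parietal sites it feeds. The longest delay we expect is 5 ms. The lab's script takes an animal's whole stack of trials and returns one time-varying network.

That whole-stack step needs changing. With the usual constants at this rate, a jointly fitted General Linear Kalman Filter doesn't distinguish the real driver from whichever site comes second. I could end up reporting that barrel cortex has no clear lead when it does. Small residuals wouldn't protect me, since a model can track the voltages closely and still get the connections wrong.

The likely culprit is overfitting from the many lags, although nearly redundant lags and trials might instead unsettle the update. Fitting trial by trial works either way.

For the order, 5 ms at 2000 samples per second gives ten lags. Both adaptation constants will be 0.02. I'll loop over the 120 deflections, fit each alone, calculate its squared partial directed coherence, and take the mean at the end. The price is slower adaptation and rougher peak times, which I'll hold up against known response latencies.

My question concerns which site drives which, so I can afford that price. I'll rewrite the script around that loop and keep the full rate.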